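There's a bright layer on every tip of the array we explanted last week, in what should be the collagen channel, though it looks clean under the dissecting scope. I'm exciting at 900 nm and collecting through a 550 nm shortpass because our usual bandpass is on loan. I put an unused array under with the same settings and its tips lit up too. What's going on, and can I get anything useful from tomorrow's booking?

The signal is coming mostly from the electrodes themselves, as your unused array shows. At 900 nm, collagen SHG is a narrow line at 450 nm, but your shortpass admits much more. The likeliest source is broadband luminescence from the tip metal, with possible contributions from the insulation or silicon. Reflected laser light is the other candidate, because some shortpass filters stop blocking in the near infrared. Check the filter's specification at 900 nm and that the IR blocker is fitted.

Tomorrow is still worth using. Try to borrow any bandpass that includes 450 nm, ideally 10 to 20 nm wide. A DAPI emission filter often works, provided the IR blocker stays in. A spectral detector, if you have one, is even better for separating a sharp SHG peak from broad emission.

Start with the unused array in PBS at a few milliwatts, since metal tips heat and damage easily, and use a scrap of tendon as a positive control. Then image the explant at identical settings. With a narrow filter, retune to about 840 nm. SHG moves to 420 nm and disappears from the channel, while broad luminescence generally persists. Silicon and metal surfaces can generate some SHG too, so count only fibrous signal extending beyond the outline seen on the control.

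If you can't find a filter, record a simultaneous green or red channel. Metal should be bright in both, whereas collagen SHG appears only in the one containing 450 nm. Failing that, collect stacks of both arrays and look for fibres along and between the shanks, away from the glowing metal. Save those positions and leave tip scoring until your bandpass returns. I wouldn't simply subtract the control, because tip brightness varies and changes with implantation.

The explant may really be clean, although a dissecting scope can miss a thin film. Bare tips are common, since tissue often stays in the brain when an array is pulled.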